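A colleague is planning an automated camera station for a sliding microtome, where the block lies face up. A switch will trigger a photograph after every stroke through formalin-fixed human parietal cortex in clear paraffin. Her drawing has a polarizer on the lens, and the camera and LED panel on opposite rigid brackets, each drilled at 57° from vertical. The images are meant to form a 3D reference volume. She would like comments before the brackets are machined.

Fixing both brackets at Brewster's angle is the natural way to exclude buried tissue, but in this cortex it gives weak contrast and prominent vertical stripes. The lamp needs to move. With camera and polarizer unchanged, raise it a few degrees and aim it at the block. Contrast improves and the brightness order of gray and white matter reverses, although some stripes persist. Going further can reveal tissue beneath the wax, so stop as soon as the anatomy is clear. Make the lamp bracket adjustable, then clamp it for the series.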